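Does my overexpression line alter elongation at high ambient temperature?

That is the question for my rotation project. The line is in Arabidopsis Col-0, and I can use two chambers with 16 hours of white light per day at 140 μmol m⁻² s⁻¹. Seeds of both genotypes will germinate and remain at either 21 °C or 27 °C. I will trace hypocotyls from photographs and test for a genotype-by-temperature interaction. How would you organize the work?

The detail that stands out is the combination of bright long days with warmth from germination. Col-0 responds only marginally under those conditions. If your transgene weakens the response, there will be almost nothing for it to weaken, and a nonsignificant interaction would tell you little. Establish a strong wild-type response before comparing genotypes.

Start with Col-0 alone, under your own lamps and 16-hour days. Grow it at both temperatures, at 140 and at 10 μmol m⁻² s⁻¹, checking the intensity where the plates will stand. Measure all four groups at the age you intend to use later. At each intensity, subtract the cool mean from the warm mean, divide by the cool mean and multiply by 100.

If 140 does give a strong response in your chambers, keep it. Otherwise, look to the dim plates. In continuous white light, 10 gives an increase of roughly 150% in four days. The benefit of dimming is not established for day/night cycles, so your pilot has to confirm it.

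If dimming disappoints, or the project requires bright light, retest with eight-hour days. These support a strong response from germination. As a guide, expect about triple the control length after seven days at 150, with controls at 22 °C. Alternatively, use continuous light at 100, give all plates four days at 21 °C, and transfer half to 27 °C for another four. That also works well, but don't assume that a cool start will do the same in 16-hour days.

Then grow both genotypes together on replicate plates, holding intensity, schedule and day length exactly as piloted. Fit your interaction model, and show absolute lengths beside percent increases so that readers can see any baseline difference. Limit your conclusion to that setup.

Sow the four Col-0 groups first, and commit the transgenic seed only to conditions in which wild type clearly elongates.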